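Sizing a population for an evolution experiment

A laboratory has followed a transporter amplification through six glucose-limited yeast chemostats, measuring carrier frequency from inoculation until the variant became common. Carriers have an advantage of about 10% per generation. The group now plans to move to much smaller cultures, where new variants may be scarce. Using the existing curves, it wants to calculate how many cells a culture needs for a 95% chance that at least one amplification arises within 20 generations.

For formation rate μ, the requirement is N ≈ 3/(20μ), so any error in μ passes straight into the design. At this selection strength, a Wright–Fisher fit recovers the advantage but inflates μ roughly three- to fivefold, even with matched effective population size and closely fitting curves. Cultures sized for 95% success would succeed only about half the time.

Obtain μ from an explicit chemostat model:

1. Represent the ancestor, carriers and other beneficial mutants, each growing at g = rS/(S + k), with maximum rate r, nutrient concentration S and half-saturation constant k.
2. Starting at inoculation, track nutrient inflow, outflow and consumption, and draw Poisson divisions, washouts and mutations in short steps.
3. Train a neural posterior estimator on 10,000–100,000 runs from broad log-uniform priors, and fit each vessel separately.
4. Calculate N across the posterior samples.

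If simulation is impossible, provisionally quarter the Wright–Fisher rate, which quadruples N. That factor has limited support, so check it when you can by fitting chemostat simulations with known rates. Leave a margin, since even the chemostat estimate depends on its model.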